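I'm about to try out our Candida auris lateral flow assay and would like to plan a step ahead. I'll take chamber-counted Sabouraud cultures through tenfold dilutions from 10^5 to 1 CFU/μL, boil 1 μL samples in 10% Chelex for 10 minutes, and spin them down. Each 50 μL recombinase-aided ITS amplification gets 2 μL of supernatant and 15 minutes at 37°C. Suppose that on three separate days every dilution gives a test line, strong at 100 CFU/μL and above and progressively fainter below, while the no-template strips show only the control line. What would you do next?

I'd move on to specificity, testing the C. haemulonii complex and common Candida species, then repeat the series in spiked swabs or whichever specimen you're targeting.

Three consistent runs with graded lines and clean blanks say the assay works. Could that last "one cell" really be several? Sometimes, yes, and sometimes it would be none. But counting and sampling errors are roughly a few-fold against tenfold steps, and ITS is multicopy, so detecting part of a few cells' lysate is believable. Whether it was one cell or three, I'd do the same experiment next. I'd record detection down to a nominal 1 CFU/μL and get the panel growing.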